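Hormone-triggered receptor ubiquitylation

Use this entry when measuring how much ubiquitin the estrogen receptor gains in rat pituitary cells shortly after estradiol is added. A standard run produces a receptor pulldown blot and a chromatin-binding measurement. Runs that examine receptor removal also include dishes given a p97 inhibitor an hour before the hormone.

A quick reading would equate extra chromatin-bound receptor with extra ubiquitylation, although the receptor could be carrying less.

1. Run an early, inhibitor-free time course first. Prior p97 or proteasome blockade can stifle induced ubiquitylation despite trapping conjugates, probably because free ubiquitin runs short.
2. Give every treatment a hormone-free control, because drugs can shift the baseline.
3. Report ubiquitin over recovered receptor, setting hormone-free vehicle to one, so abundance cannot mimic modification.
4. Check pretreated dishes against vehicle yourself, because the evidence comes from UV repair proteins and reports conflict.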